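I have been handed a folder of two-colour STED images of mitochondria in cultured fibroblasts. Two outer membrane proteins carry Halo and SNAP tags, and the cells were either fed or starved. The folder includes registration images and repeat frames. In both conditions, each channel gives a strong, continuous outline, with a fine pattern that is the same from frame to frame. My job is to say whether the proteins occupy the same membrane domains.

Before calculating anything, I need to decide whether both profiles reflect protein distribution. If one protein were scarce, partial labelling and the small STED spot would reduce it to chance dots, and its correlation would shrink towards zero. I would then ask for Halo and STED on the membrane marker, with the scarce partner fused to GFP and recorded confocally.

That does not describe this folder. The matching frames tell me that photon noise is small. They cannot reveal incomplete labelling, since an unlabelled molecule stays dark in every frame, but the strong, continuous outlines indicate dense labelling in both conditions. Moving one channel to confocal would only blur the domains I have been asked about.

I will therefore use both STED channels. I will check registration, trace each outline, sample both intensities along it, and calculate Pearson's r per mitochondrion. I will compare those values with circularly shifted profiles and report their distributions alongside intensity. For fed versus starved cells, I will match organelle sizes and examine contacts separately.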